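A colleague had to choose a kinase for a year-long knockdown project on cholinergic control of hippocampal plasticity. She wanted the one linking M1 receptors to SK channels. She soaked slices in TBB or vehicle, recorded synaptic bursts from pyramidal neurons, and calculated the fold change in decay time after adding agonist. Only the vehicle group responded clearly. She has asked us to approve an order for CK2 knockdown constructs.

EPSP decay reflects several conductances, and CK2 inhibitors can lengthen it even when SK channels are already blocked. Her TBB cells may therefore have started so slow that continued SK inhibition added little. Fold changes erase that starting difference, so the project could target the wrong kinase.

Hold the order until she has measured SK current itself. She should incubate slices for at least an hour in vehicle, 10 μM TBB, 10 μM TMCB or 200 nM Go6976, which tests PKC. Under perforated-patch voltage clamp, with 1 μM TTX and 10 μM XE-991, she should step from −50 to +10 mV for 100 ms and measure the tail on return. Readings before agonist, during agonist and after 100 nM apamin give the surviving fraction, F = (I_agonist − I_apamin)/(I_baseline − I_apamin).

CK2 earns the investment if its inhibitors move F toward 1 relative to vehicle. If only Go6976 does, PKC is the better target. Laboratories disagree about these effects, so she should also check her own raw baseline time constants for a shift.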